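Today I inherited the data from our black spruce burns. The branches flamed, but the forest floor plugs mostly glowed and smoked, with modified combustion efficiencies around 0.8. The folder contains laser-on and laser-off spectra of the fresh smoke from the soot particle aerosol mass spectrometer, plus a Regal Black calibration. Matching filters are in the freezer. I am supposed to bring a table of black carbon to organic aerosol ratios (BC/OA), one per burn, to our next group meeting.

My first instinct is to total the carbon clusters, but that assumes they all come from carbon that was refractory before it entered the instrument. The plugs give very organic-rich smoke, which the laser probably chars. Something like 90% of their cluster signal could sit at C₅⁺ and above, putting my BC an order of magnitude too high.

Could I fall back on the usual first five clusters? No, because C₅⁺ itself leads the excess. Nor can I subtract it using laser-off data or fit it away, since the laser is making real carbon ions. I have to stop at C₄⁺, for the branches too.

I will still fit everything to C₂₅⁺ at high resolution, taking care to split C₅⁺ from C₂H₄O₂⁺ at m/z 60. Only the clusters at m/z 12, 24, 36 and 48 go into BC. Since organics also give C₁⁺, I will scale that one from C₃⁺ by the Regal Black ratio.

Then BC = (C₁ + C₂ + C₃ + C₄)/(RIE × CE), where the signals are nitrate-equivalent masses and CE is collection efficiency. That means reopening the calibration so the relative ionization efficiency, RIE, rests on the same quartet. My OA must come from those very laser-on intervals, as the lower laser-off values would push the ratios up.

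For the meeting I want a figure of Σ(C₅–C₂₅)/Σ(C₁–C₂₅) versus combustion efficiency. Plugs landing near 0.9 with a tall C₅⁺ peak would point to the artifact.

Charring is unproven and the cutoff is thinly tested, so filters from both fuels need thermal-optical elemental and organic carbon analysis. I will remove adsorbed vapor from OC using the quartz behind Teflon, then set both versions of BC/OA beside EC/(1.8 × OC), swapping in our OA/OC if we have it. I expect either to work for branches, but only the short sum for plugs. Even then, I cannot claim validated absolute BC or reuse this script unchecked on fullerene-rich soot.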